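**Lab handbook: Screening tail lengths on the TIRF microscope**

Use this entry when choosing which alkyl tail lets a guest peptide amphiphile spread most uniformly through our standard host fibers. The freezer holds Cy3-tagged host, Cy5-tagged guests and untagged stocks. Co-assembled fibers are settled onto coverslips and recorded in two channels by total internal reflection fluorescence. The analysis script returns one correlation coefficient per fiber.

Most people would first sort guests by mean coefficient, but identical labeling need not bias different guests equally.

1. Also image Cy5 host with Cy3 guests, because reversal can change means and distributions even at 5 mol%. Sensitivity varies unpredictably.
2. Compare assignments separately, since averaging need not cancel bias. Discard the imaging order if it changes or shifts approach the between-guest differences.
3. Measure circular dichroism and each monomer's hydrogen/deuterium exchange on untagged blends, which avoids dye effects. Rank qualitatively where both agree, since nonadditive signals and converging kinetics suggest mixing.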